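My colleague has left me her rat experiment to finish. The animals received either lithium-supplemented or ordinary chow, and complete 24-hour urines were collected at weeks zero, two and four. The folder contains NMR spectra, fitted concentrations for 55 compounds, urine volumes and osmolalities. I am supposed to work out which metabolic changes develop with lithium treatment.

Lithium makes rats pass lots of dilute urine, so treatment and dilution travel together. Should osmolality drop fivefold, simple division would turn a noise floor into a fivefold increase. I have two questions for each compound before dividing.

Can I still measure it in the treated rats? I'll examine their most dilute spectra and count results under the quantification limit in each group each week. Widespread failure rules out those comparisons. Scattered low values get flagged and kept, and absent peaks get censored instead of filled with a fixed number.

Does its raw concentration fall with osmolality? I want a log-log slope close to one. Looking within each group and week matters, since truly increased output could hide dilution in the combined plot. If the concentration barely moves and the slope is around zero, I'll note that and study it without division. This screen hasn't been benchmarked, so borderline slopes need their uncertainty and the assay's repeatability considered.

Compounds passing both get divided by osmolality and logged. Happily, I can check the findings against daily excretion, which is concentration multiplied by 24-hour volume. Some may lose significance there.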